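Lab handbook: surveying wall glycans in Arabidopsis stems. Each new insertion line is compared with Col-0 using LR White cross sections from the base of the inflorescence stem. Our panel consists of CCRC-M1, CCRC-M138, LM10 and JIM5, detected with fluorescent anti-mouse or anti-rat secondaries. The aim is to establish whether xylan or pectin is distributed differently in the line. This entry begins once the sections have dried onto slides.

1. **Wash LM10 and JIM5 slides in 100 mM NaCl (5.84 g/L), in 10 mM potassium phosphate, pH 7.2.** Sharing the saltier CCRC buffer can give erratic labeling that resembles a wall defect.
2. Dilute the anti-rat secondary in that same solution, because the bound primary soaks in it throughout incubation. As a precaution, match the block and primary diluent too.
3. Process CCRC slides separately at 500 mM NaCl (29.2 g/L). They need no change, but their brightness cannot vouch for the rat antibodies.
4. Record each antibody's buffer and keep it identical between genotypes, so that differences reflect the plants.
5. If rat antibodies look weak, compare replicate adjacent sections at both salt levels, changing nothing else. The recommendation rests on one laboratory's experience, and antibodies may differ. Include positive tissue and no-primary controls in both buffers to distinguish recovery from background.
6. Interpret the controls first. Recovery at 100 mM means relabeling is needed. Positive tissue that fails in both buffers implicates the antibodies. A persistently dim specimen beside a bright control has few accessible epitopes, though the polymer may be present.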